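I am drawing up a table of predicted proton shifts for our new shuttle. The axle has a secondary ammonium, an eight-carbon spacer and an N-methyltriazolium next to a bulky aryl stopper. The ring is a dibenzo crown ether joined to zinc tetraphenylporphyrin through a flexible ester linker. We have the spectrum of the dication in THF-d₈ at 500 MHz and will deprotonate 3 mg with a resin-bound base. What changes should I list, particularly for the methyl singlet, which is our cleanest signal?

Most people would sketch a straight axle, copy the changes from a shuttle with a plain crown, and list an upfield move for the methyl. For your compound, list a downfield move of about 0.6 ppm.

The sketch omits the likely shape of the dication. Electrostatic attraction and π-stacking favor a compact form in which the porphyrin lies near the empty triazolium and shields its methyl. When base sends the crown to that station, the fold loosens. The crown contributes some shielding, but the loss from the porphyrin can be larger.

1. Build a model of each state and see what the porphyrin can touch. Eight carbons do not ensure separation, and even a short ester linker can form a turn.
2. Enter three independent markers of ring position in your table. The triazolium C–H should move about 1.5 ppm downfield, its neighboring CH₂ about 0.7 ppm downfield, and the CH₂ groups beside the ammonium about 1.2 ppm upfield. When these agree, a downfield methyl is no reason to doubt switching.
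3. Deprotonate the matching rotaxane without the porphyrin under the same conditions, expecting an upfield methyl shift. Also inspect your porphyrin compound for changes of 0.1–0.4 ppm far from both stations, which would support folding.
4. If you want to report shapes, run repeated CREST searches with GFN-xTB on both states. Retain closed, half-open and open conformers, sorted by solvent-accessible surface area and contacts at zinc.
5. Rank them using G = E(gas, DFT) + G(thermal) + ΔG(solvation), since the last two terms can change the order. Calculate populations from normalized exp(−ΔG/RT) weights, and check that the populated shapes account for the methyl shift.

Mark the 0.6 ppm entry as approximate. The evidence covers a narrow family of compounds, and the mechanism comes largely from implicit-solvent calculations, so your control is worth the material.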